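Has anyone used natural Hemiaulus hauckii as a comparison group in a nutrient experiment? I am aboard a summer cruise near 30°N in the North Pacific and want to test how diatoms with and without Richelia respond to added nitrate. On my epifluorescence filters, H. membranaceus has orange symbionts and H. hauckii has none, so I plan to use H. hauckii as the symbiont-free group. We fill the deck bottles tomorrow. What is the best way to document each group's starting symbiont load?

Check living H. hauckii before assigning it to that group, because nearly every cell could contain Richelia. In summer blooms where you are, its symbiont can fluoresce only red, matching the chloroplasts, and the filter interferes optically enough to hide it. Richelia in H. membranaceus stays orange, so it cannot serve as a positive control. You might end up comparing two symbiotic diatoms.

Here is how to establish the starting loads.

1. Filter known volumes of your starting water and count hosts by species. Count the orange symbionts of H. membranaceus there too.

2. Make a gentle net tow in the same water. Mount the catch alive in seawater on glass slides, and do not rely on preserving it for later.

3. Pick H. hauckii cells from many chains and count them while they are whole. Then press the coverslip to crush them slightly and tease out the contents. This step matters most, since intact cells only sometimes reveal their symbionts.

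4. Use epifluorescence optics that let red through. Any host containing a trichome with a terminal heterocyst is positive. Note the colour and number of heterocysts. Accept a negative only after dispersal, and keep a separate tally of unreadable cells.

5. Divide positives by hosts scored to get prevalence. Your starting heterocysts per litre are hosts per litre × prevalence × mean heterocysts per positive host. Host density must come from the measured volumes, because the net supplies only ratios.

6. Estimate uncertainty across chains and repeat tows, and note the assumption that the tow represents your collection depth.

7. Compare filters, intact cells and crushed cells now, and again if you enter different water. The red fluorescence is known from field observations in one region, and its cause is unresolved.

If the cells prove occupied, you will need a different comparison group. Whether their symbionts are actively fixing nitrogen takes a separate assay.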